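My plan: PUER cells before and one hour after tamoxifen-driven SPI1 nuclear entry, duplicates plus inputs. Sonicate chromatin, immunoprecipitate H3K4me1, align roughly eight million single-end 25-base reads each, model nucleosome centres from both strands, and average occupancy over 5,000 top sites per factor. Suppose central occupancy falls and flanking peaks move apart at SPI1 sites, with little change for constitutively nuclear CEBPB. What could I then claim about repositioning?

The first issue is resolution. Sonication breaks chromatin less precisely than micrococcal nuclease, and eight million reads leave many individual nucleosomes thinly covered, with centres uncertain by perhaps tens of bases. Averaging over 5,000 sites nevertheless locates the population peaks much more precisely. Random blurring broadens peaks and tends to conceal shifts, so it is a poor explanation for one that has been observed. A difference in shearing between time points could alter the profile, but should also affect CEBPB sites in the same libraries. Their stability argues against both a general preparation artefact and a chromatin-wide response to tamoxifen.

The second issue is that the signal depends on the H3K4me1 mark as well as on nucleosome presence. Central conversion to higher methylation states, together with new marking farther out, could mimic movement. To explain everything, however, these changes would have to reshape the profile within an hour while leaving the nucleosomes in place. Some contribution is plausible, since SPI1 promotes enhancer marking, but remodelling acts within minutes, and a central loss with outward movement of the adjacent peaks is just what local displacement by a newly bound factor predicts. Displacement is the likelier reading, provided the claim refers to the marked nucleosomes that were measured.

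The supported claim is that, within an hour of SPI1 activation, H3K4me1-marked nucleosomes are on average depleted over strong SPI1 sites and positioned farther apart on either side, with little change at CEBPB sites. This is evidence for local SPI1-associated repositioning, and the change in peak separation can be reported in base pairs. It does not show that every site changes, or distinguish sliding from eviction of the most central nucleosomes. Extending the claim to all nucleosomes regardless of modification would require total H3 or nuclease mapping.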